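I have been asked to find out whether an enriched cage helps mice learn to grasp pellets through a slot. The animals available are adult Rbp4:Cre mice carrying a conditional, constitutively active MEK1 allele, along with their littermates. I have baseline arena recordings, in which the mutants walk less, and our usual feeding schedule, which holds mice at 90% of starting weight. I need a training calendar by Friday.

I can't reuse that schedule. Rbp4:Cre is active in liver too, so these mutants develop enlarged livers, and even mild daily rationing can sicken or kill them. The extra liver mass could hide wasting from my scale. In both housing groups, I'll pull everyone's chow for just 2-4 hours, trying two first, run one 5-minute session daily, and feed freely otherwise. I'll check body condition every day, stopping fasts and calling the vet if anyone looks ill. Their reduced walking might be systemic. That is untested, but I can't credit it to layer V.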